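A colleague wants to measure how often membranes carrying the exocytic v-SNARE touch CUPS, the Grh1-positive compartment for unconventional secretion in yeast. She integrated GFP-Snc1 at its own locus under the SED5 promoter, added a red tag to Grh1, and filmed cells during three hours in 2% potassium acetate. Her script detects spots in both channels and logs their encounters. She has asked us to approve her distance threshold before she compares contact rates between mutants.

The detail that matters is that her only v-SNARE reporter is weakly expressed Snc1 in starved cells. It becomes diffuse in almost all such cells, so the script will find few contacts at any sensible threshold. Its paralog Snc2 remains bright on the remodeled trans-Golgi network and on small structures, and it briefly contacts CUPS. Her movies cannot reveal those encounters, and tandem GFP on Snc1 would not recover them.

She should film again with a single GFP on the N-terminus of Snc2, integrated at the SNC2 locus under the same promoter. Whole-cell stacks about ten seconds apart are appropriate. Before calculating rates, she should score how many cells have foci in each channel for every genotype. Even with Snc2, she should expect contacts in only a minority of cells.

To identify the green compartments, she should check their overlap with Drs2-3xmCherry in a companion strain. Drs2 spans the membrane, whereas clathrin and PI4P sensors detach during starvation. Because the evidence covers one strain background, her Snc1 strain is worth imaging alongside.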